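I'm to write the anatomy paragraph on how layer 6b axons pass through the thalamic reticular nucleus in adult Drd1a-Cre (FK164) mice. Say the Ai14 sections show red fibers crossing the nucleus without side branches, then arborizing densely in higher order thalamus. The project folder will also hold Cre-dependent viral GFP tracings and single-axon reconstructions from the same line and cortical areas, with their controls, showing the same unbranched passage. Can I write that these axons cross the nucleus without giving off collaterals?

What matters most is to identify what my negative statement rests on. Here it rests on viral tracing and individually followed axons as well as the reporter, and all three agree. I can write the sentence.

I would be in trouble if I had only the red sections. In these mice, Ai14 can fill subcortical pathways while leaving the corpus callosum empty, even though a Cre-dependent virus labels fibers there. Arguing that the thalamic arbors are bright, and that I would therefore have seen any other branches, would get me nowhere. But the way to address that gap is to trace the cells virally, and that material is already part of this job. It covers the same line, the same source areas and the very nucleus I am describing.

That leaves an ordinary piece of writing, which I'll do in this order.

1. I'll choose reporter panels that show fibers entering the reticular nucleus, crossing it and reaching the thalamus, and I'll outline the nuclear borders.
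2. I'll put the viral images from corresponding levels beside them, so the reader can see the agreement directly.
3. I'll add a reconstructed axon, since an unbranched course is easier to appreciate in one fiber than in a bundle.
4. I'll copy the source areas, injection sizes and control details from the records into the methods.
5. I'll describe the dense higher order innervation from the reporter sections, and cite all three kinds of material for the lack of collaterals.

I don't need to request more animals or microscope time. The paragraph will say, "Drd1a-Cre axons from the areas examined crossed the thalamic reticular nucleus without side branches, as seen by reporter labeling, viral tracing and single-axon reconstruction."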